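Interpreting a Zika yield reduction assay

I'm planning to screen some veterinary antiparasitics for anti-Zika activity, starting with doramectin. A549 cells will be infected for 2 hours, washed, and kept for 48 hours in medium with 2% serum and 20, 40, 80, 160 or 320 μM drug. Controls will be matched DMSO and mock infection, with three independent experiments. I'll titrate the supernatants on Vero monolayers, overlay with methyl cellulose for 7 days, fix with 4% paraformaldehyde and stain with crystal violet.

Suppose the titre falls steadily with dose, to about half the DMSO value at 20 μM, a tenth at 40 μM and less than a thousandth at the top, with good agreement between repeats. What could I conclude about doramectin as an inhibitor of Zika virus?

The curve suggests inhibition of Zika, with half-maximal effect near 20 μM. However, damaged cells also release less virus. Doramectin is a lipophilic avermectin, and 20–320 μM for 48 hours in low serum is likely to harm A549 cells, severely at the upper doses. That would give the same reproducible decline, and neither DMSO nor mock infection controls for it.

Measure viability in uninfected, drug-treated cells under identical conditions, extend both curves below 20 μM, and look for reduced yield where cells remain healthy, ideally with a tenfold margin between half-maximal concentrations. For now, you can conclude that doramectin lowers virus yield, but not that it is a selective antiviral.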